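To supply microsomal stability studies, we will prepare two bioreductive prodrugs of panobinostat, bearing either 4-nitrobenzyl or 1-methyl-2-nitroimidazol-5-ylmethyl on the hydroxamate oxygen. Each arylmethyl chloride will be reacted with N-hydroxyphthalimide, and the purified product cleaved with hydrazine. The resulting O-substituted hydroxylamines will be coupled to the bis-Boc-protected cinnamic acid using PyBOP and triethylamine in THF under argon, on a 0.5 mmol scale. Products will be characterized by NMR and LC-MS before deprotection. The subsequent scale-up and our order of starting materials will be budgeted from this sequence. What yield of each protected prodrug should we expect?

Is the acid likely to cause trouble? I doubt it. Boc masks the amine and indole, and cinnamic acids activate well with PyBOP. Conjugate addition should be slower than acylation. Both chlorides should also alkylate N-hydroxyphthalimide readily.

Will both hydroxylamines then reach the coupling intact? O-(4-Nitrobenzyl)hydroxylamine should. It is a familiar reagent, sold as a stable hydrochloride, and its nitro group tolerates brief hydrazine treatment without a metal catalyst.

Can I assume the same for the nitroimidazole? No. Its ring is easier to reduce, and nucleophiles can displace the nitro group at C2. Hydrazine could start either process. Reduction would trigger the very fragmentation this group was chosen for.

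What can that intermediate do to itself? Once unmasked, it carries a strong nucleophile alongside an electrophilic ring. Molecules could attack one another, increasingly so as the free base is concentrated or stored. Argon would not prevent this. Nor would purifying the phthalimide, since the vulnerable stage comes afterward. I cannot be sure how fast these losses are, but I put the chance of a poor or failed sequence at somewhat above even.

Can I avoid that intermediate? Yes. The protected hydroxamic acid can be O-alkylated with the same chloride and a base, without hydrazine.

For the nitrobenzyl prodrug, I expect about 60 to 80% in the coupling, or 35 to 55% from the chloride, with fair confidence. For the nitroimidazole prodrug, my tentative expectation is under 20%, possibly with nothing isolable. I would budget that compound around direct alkylation, and hold its bulk order until a 0.5 mmol trial gives an isolated yield.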